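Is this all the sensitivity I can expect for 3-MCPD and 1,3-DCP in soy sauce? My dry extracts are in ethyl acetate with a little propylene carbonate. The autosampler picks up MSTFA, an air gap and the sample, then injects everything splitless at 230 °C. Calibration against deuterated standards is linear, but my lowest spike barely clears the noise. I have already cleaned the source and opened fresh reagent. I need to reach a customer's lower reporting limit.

**Best answer:** Your peaks come from derivatives made during the injection, so their size depends on how much reacts in the liner and then reaches the column. At 230 °C, MSTFA, which boils at about 130 °C, is probably gone too soon. Your deuterated standards suffer equally, which is why the calibration looks fine.

Drop the inlet to 100 °C with 60 seconds splitless. That should help, although you will probably get only a third to a half of the full response. If you can program the inlet, go from 60 to 250 °C at 2 °C/s and extend the splitless time to 120 seconds. Half or better then becomes realistic, with 1,3-DCP gaining most.

Not every lab sees this benefit, so check it with four injections each at 70, 100, 130, 180 and 230 °C. Compare absolute areas, corrected for amount, against standard heated 1:1 with MSTFA for 60 minutes at 70 °C in an unpierced vial. Pick the best yield and precision for your weaker analyte. Finally, repeat your low spike and run a blank after your top standard.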